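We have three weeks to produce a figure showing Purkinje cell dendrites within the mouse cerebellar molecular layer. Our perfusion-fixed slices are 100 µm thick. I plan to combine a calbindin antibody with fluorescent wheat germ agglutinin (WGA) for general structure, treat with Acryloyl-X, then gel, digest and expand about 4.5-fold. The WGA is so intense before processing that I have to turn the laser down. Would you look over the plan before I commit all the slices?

Keep the antibody, but replace the fluorescent WGA now. With few lysines to react with Acryloyl-X, much of that intense stain is liable to rinse away, even while the calbindin channel survives. Give the pattern a carrier that joins the gel independently, using these provisional conditions:

1. Gently permeabilize, incubate overnight or longer in 5–20 µg/mL biotinylated WGA, and wash well. Complete your antibody staining too.
2. Before any gelation, incubate overnight in 10–20 µg/mL acrylamide-modified streptavidin and wash. Exclude free biotin, which would occupy the readout sites.
3. Proceed with Acryloyl-X, polymerization and digestion.
4. Rinse away the protease and leave the gel overnight in roughly 1 µM biotin-coupled fluorophore. Added this late, the dye escapes polymerization damage.
5. Wash and expand.

Other groups have had mixed outcomes, so spend the first week testing this against your original stain and a slice with WGA omitted. Labeling may reach only a few tens of micrometers inward, so lengthen incubations if the core is dark. If the whole gel is weak, try digesting for less time.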